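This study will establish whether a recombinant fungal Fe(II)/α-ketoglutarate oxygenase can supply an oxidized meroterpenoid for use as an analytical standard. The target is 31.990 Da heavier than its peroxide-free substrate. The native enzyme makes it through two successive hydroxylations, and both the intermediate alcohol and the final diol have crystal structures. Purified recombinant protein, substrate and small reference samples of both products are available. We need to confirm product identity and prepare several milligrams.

We will use the standard assay with 100 µM added FeSO₄. Withholding iron is warranted when a product may be an endoperoxide, because unbound Fe(II) can split its O–O bond and generate a rearranged compound of the same mass. Although our target also gains two oxygen atoms, they enter as separate hydroxyl groups. There is no peroxide product to protect, and supplementation will help keep the enzyme loaded with metal.

**Reactions.** Each mixture will contain about 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and the iron supplement in 50 mM Tris-HCl at pH 7.5. We will incubate at 30 °C under air and withdraw samples at 15, 60 and 150 minutes.

**Controls.** Separate mixtures will lack enzyme or α-ketoglutarate. Another will receive 1 mM EDTA in place of FeSO₄. Residual turnover with EDTA will not be interpreted as metal independence, since the protein may hold its iron tightly.

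**Measurement.** Samples will be quenched with cold acetonitrile, clarified and analyzed by high-resolution LC-MS. We will extract ion chromatograms for the substrate and for gains of 15.995 and 31.990 Da, and quantify both products against calibration curves made from the references.

**Identification.** A peak will be accepted as the target if it coelutes with the reference diol, matches its accurate mass and fragmentation, and depends on both enzyme and α-ketoglutarate. The intermediate alcohol will be identified by the same criteria.

**Preparation.** We will scale up the supplemented reaction with good aeration, using the incubation time that gives the most diol. If the intermediate persists, we will add fresh enzyme and α-ketoglutarate. The product will be purified by HPLC and accepted once its proton and carbon NMR spectra match the reference.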